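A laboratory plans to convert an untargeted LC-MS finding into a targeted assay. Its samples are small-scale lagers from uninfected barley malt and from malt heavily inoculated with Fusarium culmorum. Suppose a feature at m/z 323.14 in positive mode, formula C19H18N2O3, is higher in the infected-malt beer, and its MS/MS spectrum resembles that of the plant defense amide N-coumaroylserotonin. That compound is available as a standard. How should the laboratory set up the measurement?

**1. Why not simply take the transitions from the standard?**

In such beer, this feature is a different compound. It elutes apart from N-coumaroylserotonin and gives an acyl ion at m/z 131.05 where the standard gives 147.04. Isomers share a precursor mass, and overall spectral similarity can hide a changed fragment. Because a transition detects only molecules yielding the selected fragment, 323.1 → 147.04 could perform well on the standard and miss the beer compound.

**2. What should be run before choosing a name or transition?**

Record LC-MS/MS of m/z 323.14 in the extract, with and without added authentic standard. Compare retention and the acyl ion specifically. A native peak that separates from the addition and gives 131.05 is not N-coumaroylserotonin.

**3. How should that peak be reported and measured?**

Call it a putative oxygenated cinnamoyl-serotonin derivative, since 131.05 points to cinnamoyl but the amine is unconfirmed. Try 323.1 → 131.05 first, taken from the sample's own spectrum. Its sensitivity and selectivity aren't established, so test it on infected-malt and uninfected-malt beers before starting the series.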